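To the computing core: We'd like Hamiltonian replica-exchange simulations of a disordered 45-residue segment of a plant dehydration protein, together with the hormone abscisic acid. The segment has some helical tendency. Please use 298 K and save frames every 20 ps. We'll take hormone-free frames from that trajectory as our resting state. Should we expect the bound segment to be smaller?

Thanks for the request. Your resting state would consist of moments when an available partner happens to be detached. With limited sampling, those moments can overrepresent shapes that bind poorly. If the hormone prefers compact chains, your bound segment could look smaller merely because its comparator is enlarged.

We can't predict that for this segment. However, a disordered protein's unbound frames can exceed its true ligand-free run by about 1 Å in radius of gyration, probably through such selection. This can survive convergence checks and explain all the apparent shrinkage.

We propose adding a job without hormone, with identical force field, box and ladder and similar length. We'll measure the bound ensemble against it and report any disagreement with your unbound frames. We'll also supply size-versus-helicity maps, which should reveal whether compact helical forms become commoner even if average size holds steady.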